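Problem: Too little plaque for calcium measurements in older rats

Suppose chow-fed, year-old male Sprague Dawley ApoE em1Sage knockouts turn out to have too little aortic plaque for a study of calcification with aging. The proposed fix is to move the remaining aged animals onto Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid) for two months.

Check survival before switching them. That recipe kills young males of this line in about two weeks. Labs' findings conflict, and the risk at one year is an open question, but a similar response could erase your aged stock.

Use your own matching records, or feed three or four aged males for four weeks or more beside chow-fed peers. Inspect them twice daily under approved humane endpoints. If any dies or struggles, stop and pilot a milder feed. If all thrive, proceed with monitoring and chow controls.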